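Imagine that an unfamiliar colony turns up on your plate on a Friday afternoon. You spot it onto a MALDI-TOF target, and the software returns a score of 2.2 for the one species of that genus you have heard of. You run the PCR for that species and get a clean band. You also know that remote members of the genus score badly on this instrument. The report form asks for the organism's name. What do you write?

Writing the species name could give a sister species the wrong identity. When the library lacks that sister, shared proteins can carry it over the threshold, and shared primer sites can produce your band. Remote relatives fail because they differ far more. So look at what the library holds, and if close relatives are missing, report only the genus. For a species name, place housekeeping gene sequences on a tree with type strains. Experience differs among laboratories, and the error rate is unknown, so challenge your own system with the nearest verified relative.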